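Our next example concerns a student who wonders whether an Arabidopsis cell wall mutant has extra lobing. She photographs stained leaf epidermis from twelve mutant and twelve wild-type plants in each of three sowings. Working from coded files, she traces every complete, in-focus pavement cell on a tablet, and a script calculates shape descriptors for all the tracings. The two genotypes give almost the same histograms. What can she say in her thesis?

Before interpreting overlapping histograms, ask how a cell got into them. When a program finds the outlines, it may fail more often on big, deeply lobed cells. A mutant with extra lobes then loses its most distinctive cells and looks more ordinary than it is. In that situation, we would check the result against hand outlines of cells chosen independently of the program.

But look at who drew these outlines. She traced every eligible cell herself, without knowing its genotype. The script only did arithmetic, and it had no opportunity to discard a difficult cell. Drawing a second sample by hand would just give her some of the same cells again. She can proceed with the ordinary analysis.

First, she states how large a change would matter biologically. Second, she takes each cell's area, its circularity, which is 4π times area divided by perimeter squared, and its solidity, which is area divided by convex hull area. More lobing generally lowers both ratios.

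Third, she averages each measure within each plant. Neighboring cells share a leaf and a growth history, so the plant is her unit of replication. Fourth, she fits those plant means with genotype as the effect of interest and sowing as a block. She plots the sowings separately as well, to see whether they tell a consistent story.

Finally, she reports each difference from wild type with its 95 percent confidence interval. This step decides the wording of her thesis, because similar histograms can conceal a modest shift. If the intervals for circularity and solidity exclude a meaningful change, she can write that lobing is unchanged within those limits. If they include both zero and a meaningful change, the question remains open and more plants would help. If they exclude zero, she reports the direction and size of the shift.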